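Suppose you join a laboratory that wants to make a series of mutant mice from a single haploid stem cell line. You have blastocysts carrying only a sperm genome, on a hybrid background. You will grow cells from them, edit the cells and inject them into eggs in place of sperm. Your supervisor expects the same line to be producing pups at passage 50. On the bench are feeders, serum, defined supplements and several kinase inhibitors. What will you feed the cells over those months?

The answer changes with time, because starting a line and preserving it have different requirements. An outgrowth needs serum if it is to survive passaging. An established line needs to keep the sperm's methylation at two differentially methylated regions, H19 and IG, and prolonged growth in serum wears that away.

You may know that conventional 2i erases imprints, and that swapping its MEK inhibitor for a Src inhibitor gives a gentler mixture, a2i. It is tempting to stop there. But in a2i with serum, reassuring early passages give way to falling methylation and fewer births. So hold a2i and LIF constant, and withdraw the serum.

Write down the constants first. They are fibroblast feeders, CGP77675 at 1.5 µM, CHIR99021 at 3 µM, LIF at 1,000 U/mL and penicillin/streptomycin. On day one, your blastocysts, with zonae removed, go into DMEM with 15% fetal bovine serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. One or two passages later, you replace that base with a 1:1 mixture of DMEM/F12 and Neurobasal containing N2, B27 and 2 mM GlutaMAX. The cells never go back to serum. Sort them regularly to keep them haploid.

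How will you know that it worked? Read both regions by bisulfite sequencing, early and late. Total methylation will mislead you, since a genome can regain it while its imprints stay erased, and such a line must be replaced. Repeat the assay on every edited or single-cell clone, and choose those with both regions highly methylated, even at passage 50. Then use caesarean delivery, which reveals undersized pups you would otherwise miss.

Remember that our knowledge comes from a handful of mouse lines followed to around passage 60. Serum is the probable cause, though the base medium changes as well. Rasgrf1 needs its own assay, and other species, maternal imprints and long-term feeder-free culture remain untested.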